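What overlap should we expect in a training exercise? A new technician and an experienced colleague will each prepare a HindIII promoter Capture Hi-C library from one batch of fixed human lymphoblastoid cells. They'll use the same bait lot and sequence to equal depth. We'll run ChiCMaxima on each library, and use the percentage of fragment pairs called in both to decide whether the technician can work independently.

**Best answer:** Most people would ask about variation between cultures, but a single fixed batch rules that out. I'd look at the score, which gives credit only when two separate samplings select precisely the same location. If observations are scarce, adjacent locations trade first place by luck, however carefully the work is done.

Each person will recover a different small subset of ligation products, so both can detect a loop yet have it called on different fragments. The score will run low, and you could fail a competent technician.

Expect perhaps 4-8% exact agreement even from good libraries. GOTHiC might give close to 50% from the same reads, which wouldn't establish that its loops are better. For ChiCMaxima, accepting adjacent fragments gives about 20%, and accepting calls within 20 kb about 35-40%. Those last two figures come from one lab, and results elsewhere are mixed, so don't make them pass marks.

Check two libraries made by experienced hands first. Plot the distances between nearest calls for each bait, and pick a tolerance, beginning with 20 kb. It is too wide to locate a particular enhancer, but suits this purpose. Score the technician's library by that rule and the same denominator, list the exact rate alongside, and judge both against your experienced pair.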